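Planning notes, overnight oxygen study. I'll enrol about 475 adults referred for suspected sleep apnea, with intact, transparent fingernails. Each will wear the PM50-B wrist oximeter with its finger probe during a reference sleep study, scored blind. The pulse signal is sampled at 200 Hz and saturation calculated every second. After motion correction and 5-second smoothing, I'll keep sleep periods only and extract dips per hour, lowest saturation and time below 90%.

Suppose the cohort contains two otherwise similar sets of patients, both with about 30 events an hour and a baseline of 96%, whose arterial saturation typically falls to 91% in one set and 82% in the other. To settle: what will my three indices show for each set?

The falls are 5 and 14 points, so both clear a 3% or 4% dip criterion, and each counts once regardless of depth. Could optical error blur the depths? Finger oximeters are typically accurate to roughly 2 to 3 points here, worsening mainly below 80%. That is well short of the 9-point gap, and 5-second smoothing only slightly blunts dips lasting tens of seconds.

Dips per hour will be similar, approaching 30, with some shallower events missed in the 91% set. Lowest saturation will clearly separate the sets, sitting somewhat below 91% and 82% because it records the worst event. Time below 90% will be minimal in the first set and substantial, roughly tens of minutes or more, in the second.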